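You might see a pig gut bacterium barely damage red blood cells and write it down as a weak strain. But certain isolates that lag in dilute culture match the strong ones when everything is grown denser. We don't know why. Your label partly records the density you picked.

Now give two related drugs at one dose to newborn mice with brain injury. Exendin-4 protects and semaglutide doesn't, probably because it drives blood sugar down. Give less, with glucose, and it protects too. The biology differs, but each time a single setting sits nearer to one contender's needs.

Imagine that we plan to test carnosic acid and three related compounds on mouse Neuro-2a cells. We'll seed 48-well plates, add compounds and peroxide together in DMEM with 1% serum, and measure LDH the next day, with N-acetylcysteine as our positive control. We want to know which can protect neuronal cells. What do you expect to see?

Our contenders are the compounds, and our counterpart of density or dose is the medium. I'd suspect that we'll get a handsome control and some misleading blanks. In human SH-SY5Y cells, this medium can hide carnosic acid protection that appears in Neurobasal with no pretreatment. N-acetylcysteine works in both, so it can't speak for the others. That effect is unexplained, and whether Neuro-2a shares it needs checking.

So, a day before treatment, move half the plates into serum-free Neurobasal-A with 0.4% antioxidant-free B27. Confirm that the cells stay healthy, adjust peroxide to injure both halves equally, and include carnosic acid at 5–10 µM. Then test whether protection differs between media before you call anything ineffective.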